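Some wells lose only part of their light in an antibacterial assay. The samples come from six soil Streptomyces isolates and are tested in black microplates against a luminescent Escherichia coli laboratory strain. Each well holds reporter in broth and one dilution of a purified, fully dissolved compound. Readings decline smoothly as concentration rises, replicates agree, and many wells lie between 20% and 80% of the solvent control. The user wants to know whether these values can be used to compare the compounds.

These values can be used in an ordinary dose-response analysis. Leftover light misleads when living isolates are screened on agar. There, an overlay can shelter a glowing rim from a poorly diffusing antibiotic, and the isolate can dim the reporter through competition. Such screens need the reporter in broth and a cutoff at background.

Here, each well contains a dissolved, purified compound in broth. There is no gel to shelter survivors and no second organism to compete, so partial dimming reflects the compound's effect. Proceed as usual.

1. Check that each plate has reporter-free blanks, solvent controls and a reference antibiotic. Keep the solvent concentration equal across wells, since solvent can affect light output.
2. Use the same reading time for every compound, and make sure the brightest wells lie within the instrument's linear range.
3. Calculate percent inhibition = 100 × [1 − (sample − blank mean)/(solvent control mean − blank mean)].
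4. Assess the plate with Z′ = 1 − 3(control SD + blank SD)/(control mean − blank mean), aiming for more than 0.5.
5. Plot inhibition against log concentration and fit a four-parameter logistic curve. Keep the intermediate readings, because they determine the midpoint and slope.
6. Report the concentration that halves the light, with a confidence interval from independent repeats. If a compound never reaches 50% inhibition, report that value as greater than the highest concentration tested.
7. Compare the compounds in the same concentration units, and avoid ranking those whose differences are within the uncertainty.

Describe the result as inhibition of luminescence under these conditions. Reduced light does not by itself prove cell death, so measure growth or count colonies if the conclusion depends on it.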